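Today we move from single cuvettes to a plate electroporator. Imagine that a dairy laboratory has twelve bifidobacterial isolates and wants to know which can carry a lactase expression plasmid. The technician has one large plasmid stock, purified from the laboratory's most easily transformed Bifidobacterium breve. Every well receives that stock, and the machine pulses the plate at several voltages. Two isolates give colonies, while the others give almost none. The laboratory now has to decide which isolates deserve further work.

Before discarding ten isolates, ask what every well had in common. The DNA carried one strain's methylation pattern. You might expect that pattern to offer a little protection in any relative, but restriction–modification systems differ even within B. breve. A mismatched pattern can be worse than no methylation at all. The likely explanation is that it leaves restriction sites exposed while attracting enzymes that cut methylated DNA, although that last part is an inference and the size of the penalty is unsettled. No voltage sweep corrects it.

So we redesign the plate, beginning with the DNA. Verify the construct in a cloning strain, move it into dam⁻ dcm⁻ E. coli, and purify your default stock from that host. Wherever an isolate has its own restriction-deficient derivative with intact methylation, prepare plasmid there too. Other donors need matching methylome data or a successful direct test.

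Next, grow each isolate anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill it, wash twice with cold 10% glycerol, and concentrate 75-fold. Divide that single batch among triplicate wells for each DNA source and for no DNA. Use equal DNA amounts, say 1 µg per 100 µL of cells, and allow 15 minutes on ice.

Then pulse. Our reference is about 5 ms at 1.5 kV across 1 mm, which you must adapt to your electrodes and strains. Recover each 100 µL anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, and select for two to three days.

Finally, divide colonies by the product of micrograms and fraction plated. For each isolate, retain a donor only if it outperforms unmethylated DNA. If every source fails, examine the replicon as well as restriction, because no production host can make an incompatible plasmid replicate.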